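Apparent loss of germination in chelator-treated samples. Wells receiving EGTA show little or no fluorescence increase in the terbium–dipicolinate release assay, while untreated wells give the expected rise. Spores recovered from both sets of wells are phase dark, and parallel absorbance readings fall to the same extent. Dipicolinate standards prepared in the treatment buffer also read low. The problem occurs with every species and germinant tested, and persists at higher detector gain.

The spores are germinating normally, and EGTA is interfering with detection. It binds terbium tightly and prevents the fluorescent dipicolinate complex from forming, which explains the low standards and why extra gain does not help. Phase darkening and the absorbance drop both confirm germination.

For the next run, these are the options in order of preference:

1. Use absorbance for kinetics and phase contrast for the endpoint. Your existing readings already give a valid comparison.

2. If you need dipicolinate release, germinate without terbium, remove the spores at intervals and assay the supernatants. Add TbCl3 to about 100 µM above the final EGTA concentration, diluting first if the signal allows. Use well-buffered sodium acetate near pH 5.6, avoid phosphate, and read at about 272 nm excitation and 545 nm emission.

3. For continuous fluorescence, replace EGTA with Chelex-treated reagents, adding terbium after the resin is removed. This lowers background calcium but will not capture calcium released by the spores.

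Avoid adding excess terbium to live EGTA wells, since it displaces bound calcium and undoes the treatment. Extra calcium will not readily free the terbium either.

Validate the endpoint assay on standards with and without EGTA before using spores, and express release against a boiled sample in the same buffer. If recovery stays poor, measure dipicolinate by HPLC with UV detection.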